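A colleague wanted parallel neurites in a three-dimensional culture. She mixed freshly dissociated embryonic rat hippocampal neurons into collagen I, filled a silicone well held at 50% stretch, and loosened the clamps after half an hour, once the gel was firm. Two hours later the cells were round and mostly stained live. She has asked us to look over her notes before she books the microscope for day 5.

She should recast. Releasing the mould after collagen sets can kill most neurons by day 3, even rounded ones that stain live early, probably because solid gel transmits the compression. Timing matters more than strain size, so she can keep her stretch. She should release as fibrils first appear, after about five minutes at room temperature, then finish gelation for 30 minutes at 37 °C. This aligns the collagen and preserves survival. The evidence for delayed death is qualitative, so she should check survival against unstretched gels on day 3.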